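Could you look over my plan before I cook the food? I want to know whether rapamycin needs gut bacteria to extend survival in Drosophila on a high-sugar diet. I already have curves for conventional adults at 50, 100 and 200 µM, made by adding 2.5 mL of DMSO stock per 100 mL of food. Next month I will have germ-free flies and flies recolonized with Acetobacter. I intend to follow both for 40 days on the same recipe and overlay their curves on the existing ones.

Change the recipe first. It contains 2.5% DMSO, which can kill germ-free adults within days even when conventional flies tolerate it. Any benefit of rapamycin could disappear beneath those deaths. Adding a group without solvent would tell you why the experiment failed, but you would still have to repeat it.

Here is the plan I would follow.

1. Design around 0.25% DMSO or less. At 0.25%, each 100 mL of food receives 250 µL of stock.

2. Divide each dose by 0.0025 to get its stock concentration. You need 20, 40 and 80 mM.

3. Make sure the 80 mM stock is completely dissolved before you filter-sterilize it, since the filter would remove suspended drug. If it will not dissolve, reduce the top dose, disperse the drug directly in the food, or validate a different vehicle. Any increase in DMSO needs testing in germ-free flies first.

4. Pilot germ-free flies on your high-sugar food with and without the vehicle, ideally for all 40 days. Count males and females separately, as either sex may be more sensitive to a chemical.

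5. Hold DMSO at the new level for every dose and all three microbial conditions. This means repeating the conventional curves, which is how you keep the comparison fair.

6. Give each condition both a vehicle group and a solvent-free group. Include the Acetobacter flies, because recolonized animals can fare worse than germ-free ones even on 0.25%.

7. Inspect those pairs before looking at the drug. If vehicle survival falls behind, lower the DMSO and repeat. Otherwise, estimate the survival gain over each condition's own vehicle group and compare the gains.

The support for 0.25% is limited to one fly strain and does not show that it is harmless, so let your pilot decide whether it suits your line and diet.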